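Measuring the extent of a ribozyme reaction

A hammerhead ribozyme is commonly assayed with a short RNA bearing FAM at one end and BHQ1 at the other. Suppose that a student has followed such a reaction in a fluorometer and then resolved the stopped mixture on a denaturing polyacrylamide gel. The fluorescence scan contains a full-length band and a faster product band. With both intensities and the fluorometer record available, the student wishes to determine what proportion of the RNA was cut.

Band intensities must be weighted by their brightness within the gel. Denaturing electrophoresis can largely disable BHQ1, probably by chemical modification, so uncut RNA may emit over half as much light per mole as product. Applying the fluorometer's quenching ratio can then seriously understate cleavage.

Run equimolar uncut and fully cut standards, and divide the cut standard's background-subtracted signal by the uncut standard's to obtain f. The proportion cut is P/(P + f × S), where P and S are the sample's product and substrate signals. Determine f for each probe and gel protocol.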